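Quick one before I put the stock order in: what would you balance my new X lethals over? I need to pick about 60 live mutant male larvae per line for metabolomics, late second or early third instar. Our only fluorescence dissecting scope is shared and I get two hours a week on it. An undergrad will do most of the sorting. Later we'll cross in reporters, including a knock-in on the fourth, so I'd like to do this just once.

I'd use the FM7c Tb-RFP balancer from Bloomington. Your undergrad can sort by Tubby on an ordinary scope, saving your fluorescence slot for checks. Avoid the similar Tubby balancer FM7-A. Its essential X tip sits on an unmarked fourth chromosome, so making your knock-in homozygous would kill the balancer males.

- Cross lethal/balancer females to balancer males. The non-Tubby larvae are your mutant males, barring rare nondisjunction.
- Collect early third instars from timed lays, since Tubby is unreliable earlier. Confirm that practice batches lack RFP before freezing any, and match controls by stage.
- If lines arrest in second instar or are misshapen, sort by RFP. FM7 with Dfd-YFP is better if you'll need embryos or first instars.
- For the fourth, follow the knock-in against ci[D] rather than ey[D], whose small eyes confuse Bar scoring.

At most a quarter will be mutants, so allow 400 to 500 larvae per line.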